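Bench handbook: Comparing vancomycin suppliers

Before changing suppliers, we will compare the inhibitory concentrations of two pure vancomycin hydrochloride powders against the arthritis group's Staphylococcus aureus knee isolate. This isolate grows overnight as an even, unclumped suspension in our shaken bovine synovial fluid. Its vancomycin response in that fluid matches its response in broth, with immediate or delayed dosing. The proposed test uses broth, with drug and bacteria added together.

Use the broth test as proposed. Broth misleads when S. aureus behaves differently in joint fluid. In shaken bovine fluid, the species forms microscopic aggregates and then visible clumps, and inhibition can take far more drug. Results differ between labs, which is why an unfamiliar isolate needs checking in the local fluid. For this isolate and drug, the answer is already in hand: it neither aggregates nor changes its response.

1. Prepare both stocks using each powder's stated potency, so that you compare equal amounts of active drug.
2. Make twofold dilutions in one batch of cation-adjusted Mueller–Hinton broth, so that the medium cannot explain a difference.
3. Inoculate both series from one suspension to about 5 × 10^5 colony-forming units/ml, because bacterial load affects the endpoint.
4. Include drug-free and uninoculated wells to show growth and sterility.
5. Incubate at 35°C for 24 hours, allowing slow growth to appear, and record the lowest concentration that leaves a clear well.
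6. Allow one twofold step for ordinary assay variation, and accept the new supplier if the results agree within it.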